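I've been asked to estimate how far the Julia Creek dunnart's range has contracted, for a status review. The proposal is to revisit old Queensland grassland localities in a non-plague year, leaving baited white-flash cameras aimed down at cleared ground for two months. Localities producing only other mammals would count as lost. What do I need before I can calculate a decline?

I need this dunnart's own detection rate, or I could invent a decline. Such cameras record its neighbours readily while confirming it around a tenth as often as freshly baited box traps. Labs' findings vary, so I'll alternate both devices at occupied localities, matching bait freshness. Detections per working device-night give p, and n nights give P = 1 − (1 − p)^n. If camera P is high, I'll keep the cameras and report it with each blank. If only traps achieve that, I'll trap. Wherever P stays low, I'll list the locality as unresolved.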